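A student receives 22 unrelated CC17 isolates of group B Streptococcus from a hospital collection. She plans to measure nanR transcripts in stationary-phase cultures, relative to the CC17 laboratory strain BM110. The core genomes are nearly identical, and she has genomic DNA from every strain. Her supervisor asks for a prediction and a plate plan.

**1. Should the isolates match BM110?**

Most should be higher. Near-identical core genomes can hide differences in restriction-modification systems. SagCOH1II, present in about 91% of CC17 isolates, boosts nanR by upstream methylation, so she should expect 22 × 0.91, or about 20, high expressers. BM110 lacks the system and behaves like a deletion mutant.

**2. Why would a standard strain be atypical, and how can she check?**

SagCOH1II also blocks transformation, so choosing an easily manipulated strain favors a rare noncarrier. She should screen by PCR, then digest genomic DNA with an enzyme blocked by the system's methylation. Protected DNA indicates an active carrier.

**3. What belongs on her plates?**

She should first run cDNA dilution series from a carrier and BM110 to size the difference, since an F-fold rise removes log2(F) cycles at full efficiency. Both then serve as controls in every run. She should compare normalized expression by carriage, with isolates as replicates. Natural noncarriers are poorly characterized, so any that differ from BM110 call for another explanation.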